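Precoating with polysorbate 80 is a standard way to anchor apolipoprotein E (ApoE) on solid nanoparticles for brain delivery. On siRNA polyplexes, 0.1% polysorbate 80 followed by ApoE abolishes uptake, leaving it at the level of free siRNA. This holds for both branched polyethyleneimine (PEI) and a hydrophobic nylon-3 polymer, in serum-free glioma cell culture.

Routine characterization will mislead you. With polysorbate plus ApoE, PEI polyplexes keep a nearly normal size and charge in buffer, although nylon-3 ones become larger and less uniform. Both show more ApoE on a gel than without the precoat, so choosing by ApoE binding selects the formulation that cells don't take up.

Polysorbate itself is responsible, since it blocks PEI polyplex uptake without ApoE. The mechanism is unknown. The complexes may fall apart in medium, or stay intact while the surfactant shields them or acts on the cells. Don't count on using less: lower concentrations destabilize PEI polyplexes in buffer, though nylon-3 ones keep their size.

Leave out the precoat and add ApoE directly. These conditions work for uptake:

1. Mix polymer and siRNA in 10 mM HEPES, pH 7.2, at a ratio of protonatable amines to phosphates (N/P) of 7 for 25 kDa PEI or 5 for nylon-3. Wait 30 minutes.
2. Add ApoE to 12.5 µg/mL and incubate for one hour at room temperature.
3. Apply polyplexes containing 50 pmol of labelled siRNA per well of a 24-well plate for 24 hours in serum-free medium.

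In your own cells and medium, compare uptake with uncoated polyplexes and free siRNA. Test any surfactant both with and without ApoE. Quench with trypan blue before flow cytometry, because surface-bound nylon-3 polyplexes inflate the signal. Then measure knockdown against scrambled siRNA.

In serum-free glioma cells, expect direct coating to raise uptake by about 15% with PEI and 70% with nylon-3. PEI gives no clear knockdown under these conditions, coated or not. Nylon-3 lowers target mRNA by about a third uncoated and somewhat more with ApoE, though that gain is less certain. In mice, direct ApoE coating of nylon-3 polyplexes does not improve brain delivery one hour after intravenous injection.

Whether the uptake block persists in serum, with polysorbate reduced or its excess removed, or with other surfactants is open, so check any surfactant-treated polyplex on cells. Drop a surfactant that pushes uptake toward the free-siRNA level, however good the particles look. Keep ApoE only if it beats uncoated polyplexes on the outcome that you need.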